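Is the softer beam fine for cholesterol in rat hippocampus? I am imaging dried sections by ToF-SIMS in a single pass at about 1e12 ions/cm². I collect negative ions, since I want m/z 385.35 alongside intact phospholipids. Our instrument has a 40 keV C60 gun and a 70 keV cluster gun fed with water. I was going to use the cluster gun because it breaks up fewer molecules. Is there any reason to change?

No, go ahead with the cluster gun. Picking the softer beam costs you signal when it means taking Ar/CO2 over C60 for low-dose, positive-mode imaging of dried brain. There, Ar/CO2 delivers fewer m/z 369 ions despite causing less fragmentation.

Your clusters are water, which enhances ionisation, and you are collecting negative ions. Water is already the preferred beam for both m/z 385.35 and intact lipids, whereas C60 gives weak grey-matter cholesterol in that polarity. Acquire as planned, with the ordinary check that cholesterol appears throughout the section.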